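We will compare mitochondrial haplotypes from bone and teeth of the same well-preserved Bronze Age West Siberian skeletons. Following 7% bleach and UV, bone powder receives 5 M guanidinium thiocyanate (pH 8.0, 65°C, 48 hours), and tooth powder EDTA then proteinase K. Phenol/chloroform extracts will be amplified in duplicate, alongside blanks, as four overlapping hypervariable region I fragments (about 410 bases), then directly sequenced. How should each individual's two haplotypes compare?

Let's begin with what we are comparing. Bone and teeth from one person carry the same inherited mitochondrial lineage, but here tissue and extraction chemistry change together, so we should ask whether the two routes could alter the sequence differently.

The bone spends 48 hours at 65°C, which could add strand breaks and cytosine deamination to the damage from burial. That error would not cancel against the teeth. At pH 8, though, the added damage should be small, and guanidinium without demineralisation should mainly affect how much DNA we recover. To change a direct sequencing call, a damaged base or polymerase error must account for a large share of the product. That can happen when PCR starts from a handful of molecules, but good preservation makes it less likely, and the same error would have to recur in the duplicate. The overlaps give us a further check.

We might also worry that porous bone takes up more handling DNA than teeth, which blanks would miss. However, it would have to survive bleach and UV and then outcompete well-preserved endogenous DNA across four short amplicons. That is unlikely to be the general outcome.

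We should therefore expect each individual's bone and tooth haplotypes to be identical across the roughly 410 bases, even if amplification success differs. An occasional C-to-T or G-to-A change in one reaction is probably damage, and a reproducible mixed position could be heteroplasmy. A consistent difference at several sites would send us back to re-extract and check for contamination or a misassigned specimen.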